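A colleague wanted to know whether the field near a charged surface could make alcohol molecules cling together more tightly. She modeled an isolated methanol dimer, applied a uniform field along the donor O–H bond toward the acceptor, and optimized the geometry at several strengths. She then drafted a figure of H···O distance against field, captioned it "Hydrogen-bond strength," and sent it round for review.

In an applied field, a hydrogen bond can strengthen while its contact length hardly moves. The field polarizes the donor and draws electron density between the partners, which can deepen the well without displacing its minimum. Her figure therefore cannot support its caption.

She should plot D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), preferably from basis-extrapolated CCSD(T) energies, keeping one conformer throughout. Larger D means tighter binding, with deformation and reorientation costs included. Each lone methanol must be optimized in the same field with its dipole aligned. Otherwise, its own stabilization by the field gets counted as binding.

For support, she should compute harmonic frequencies and plot the donor O–H shift, ν(F) − ν(0), with the lone molecule's shift as a control. A growing red shift tends to accompany stronger binding above roughly 0.5 V/Å. Near that field it can appear while binding is flat or slightly weaker, so D decides.

That threshold rests on only a few small dimers. Plotting shift against D will show her where the two agree for methanol.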